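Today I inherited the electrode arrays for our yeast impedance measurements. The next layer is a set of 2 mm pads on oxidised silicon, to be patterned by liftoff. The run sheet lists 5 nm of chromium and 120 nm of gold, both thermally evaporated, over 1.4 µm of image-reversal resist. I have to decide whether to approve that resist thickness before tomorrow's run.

Is roughly ten times the film enough? I would doubt it for spin-cast Nafion, where tens of micrometres of liquid can cover low walls and dry into a connected sheet. There I would begin with 15–20 µm resist. But these metals condense from vapour directly as solids, so the walls only ever face 125 nm of material. The ordinary margin holds. I'll approve 1.4 µm, check the undercut after development, evaporate at normal incidence and lift off in our usual remover.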